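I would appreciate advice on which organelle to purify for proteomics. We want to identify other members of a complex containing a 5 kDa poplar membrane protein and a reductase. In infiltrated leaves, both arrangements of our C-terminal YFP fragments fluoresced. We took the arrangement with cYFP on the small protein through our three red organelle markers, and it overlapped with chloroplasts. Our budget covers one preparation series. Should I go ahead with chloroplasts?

The usual approach is to localize the pairing with the lighter tag and purify whatever it labels, but that pairing may show only part of the distribution. A fragment can block delivery to one organelle while the complex still shines in another. You could discard a fraction containing the proteins you want, so settle the location first.

1. Bring back the unused arrangement. This matters most. Infiltrate both arrangements with each of your three markers in the same session, alongside negative and single-fluorophore controls.

2. Use an OD600 of 0.1 for each of the three strains and image live three days later. Then vary the density. An organelle labeled only at high expression is a weak candidate for purification.

3. Perform three experiments without pooling arrangements. Obtain Pearson and thresholded Manders coefficients from about ten regions, with Costes randomization. Check sustained co-movement by time-lapse. Draw line profiles too, since YFP outside an internal marker suggests an outer membrane, which your preparation must preserve.

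4. Repeat with the poplar protein tagged at its N terminus. Basic residues flanking its transmembrane segment may reveal which end guides targeting. Use endoplasmic reticulum and Golgi markers for leftover signal.

5. Express each protein singly with full-length YFP. A partner-dependent location suggests recruitment, although irreversible fragment assembly can also trap complexes.

6. Record every conflicting pattern. Delete the suspected targeting signal while tagging the far end, and see whether the same compartment disappears, as masking would predict. Seek confirmation by immunolocalizing untagged protein.

Purify chloroplasts alone if these checks converge there. If a second organelle holds up at low expression, divide the budget or explicitly limit your claims to the chloroplast pool. There is too little evidence to say how often compartments are missed, but checking costs much less than repeating the proteomics.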